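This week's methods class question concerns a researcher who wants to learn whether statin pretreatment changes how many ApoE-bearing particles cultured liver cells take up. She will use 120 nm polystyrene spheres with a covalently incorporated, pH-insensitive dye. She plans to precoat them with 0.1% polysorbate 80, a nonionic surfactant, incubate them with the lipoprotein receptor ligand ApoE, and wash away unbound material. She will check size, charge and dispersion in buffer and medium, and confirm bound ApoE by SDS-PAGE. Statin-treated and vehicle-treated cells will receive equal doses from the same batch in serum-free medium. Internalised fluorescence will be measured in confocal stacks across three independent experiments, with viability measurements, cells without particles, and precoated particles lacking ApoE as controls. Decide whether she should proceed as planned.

The intended inference is that a difference in intracellular fluorescence reflects a difference in particle uptake. It would fail if statin treatment could change the signal while leaving particle numbers unchanged.

Altered endosomal acidity could do that with many fluorophores, but this dye is insensitive to pH. Dye leaching into cellular lipid stores, which a statin might alter, is countered by covalent incorporation. Extra surface binding could resemble uptake in a whole-well reading, but confocal stacks allow the cell interior to be measured. Individual 120 nm spheres need not be resolved, because integrated fluorescence from one batch should scale with their number. Autofluorescence and toxicity are covered by the particle-free cells and viability measurements.

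The particles themselves are the next candidate. Surfactants often reduce protein adsorption, so the precoat might seem likely to exclude ApoE. However, polysorbate 80 coatings are known to favour apolipoprotein adsorption, which is background knowledge about this material, and SDS-PAGE will check binding directly. Aggregation could change the delivered dose, but dispersion is checked in the medium and both groups receive the same preparation. Serum-free conditions remove the main source of competing proteins and lipoproteins.

Liver cells can secrete their own ApoE, and some could attach to the control particles. That might narrow the gap between the two particle types, but would not invalidate the comparison of statin with vehicle for particles already carrying ApoE. A statin could also change endocytosis generally, giving the same result as an effect on ApoE recognition. The precoated particles lacking ApoE help separate those readings, and either would still be a real change in uptake. Identifying the receptor responsible is a further question that she has not asked.

None of these alternatives survives as a serious threat to the stated aim. Three independent experiments may miss a small effect, but there is good reason for confidence that a clear, reproducible difference would mean what she takes it to mean. She should proceed as planned.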